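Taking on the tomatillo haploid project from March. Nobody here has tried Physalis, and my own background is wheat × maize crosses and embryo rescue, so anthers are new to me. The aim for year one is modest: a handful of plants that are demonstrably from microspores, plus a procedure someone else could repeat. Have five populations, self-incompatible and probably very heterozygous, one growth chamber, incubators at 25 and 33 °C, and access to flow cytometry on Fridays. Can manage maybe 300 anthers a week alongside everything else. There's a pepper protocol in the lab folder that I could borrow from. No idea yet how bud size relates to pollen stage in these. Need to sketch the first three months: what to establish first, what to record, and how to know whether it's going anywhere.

I'll spend March matching bud length to microspore stage with DAPI in each population, and finding markers heterozygous in each tagged donor.

In April and May, I'll plate late uninucleate to early bicellular anthers on the pepper medium, splitting the weekly 300 across populations and three treatments: 25 °C throughout, or three or eight dark days at 33 °C first. Each plate gets a record of donor, bud length, treatment, contamination, divisions, callus origin and embryos.

Multicellular microspores in squashes at two to three weeks would justify concentrating on those donors. If there are none by late May, I'll try two days of bud chilling at 4 °C and different hormones.

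Friday cytometry can confirm haploids, but diploids only count if homozygous at those markers. I'll keep everything cloned, since selfing will probably fail.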